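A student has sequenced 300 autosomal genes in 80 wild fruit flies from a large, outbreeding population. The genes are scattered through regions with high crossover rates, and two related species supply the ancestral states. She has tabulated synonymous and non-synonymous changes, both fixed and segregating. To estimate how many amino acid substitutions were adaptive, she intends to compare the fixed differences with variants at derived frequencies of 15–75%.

**How do such counts arise?**

Mutations segregate, then disappear or fix. Mid-frequency variants approximate the non-adaptive mix, so surplus amino acid fixations suggest adaptation.

**Could her window mislead her?**

It can mislead without recombination, when sweeps fix linked, weakly deleterious mutations and discarding high frequencies hides this, inflating the estimate. Her genes cross over frequently, which separates beneficial mutations from harmful neighbours.

**What should she calculate?**

She should keep 15–75% and compute a = kA − kS × PA/(PS + 1), where k counts fixed differences, P counts retained polymorphisms, A means non-synonymous and S synonymous.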